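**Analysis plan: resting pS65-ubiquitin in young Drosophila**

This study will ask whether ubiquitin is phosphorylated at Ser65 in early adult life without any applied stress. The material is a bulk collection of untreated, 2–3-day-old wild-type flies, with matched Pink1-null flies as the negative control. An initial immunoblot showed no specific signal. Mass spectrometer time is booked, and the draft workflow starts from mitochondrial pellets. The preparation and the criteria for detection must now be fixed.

We will isolate mitochondria as drafted and follow this with phosphopeptide enrichment and mass spectrometry. Isolation would be a poor choice for measuring the build-up in parkin nulls, whose swollen, broken mitochondria probably escape the pellet and are better sampled by lysing whole animals in detergent. Our test flies are young wild types and have no such build-up. Their signal is simply scarce, so concentration is necessary.

Homogenates will be kept cold with protease and phosphatase inhibitors, cleared at 1,000 × g and pelleted at 10,000 × g. Each independent preparation will be scaled to yield milligrams of mitochondria. After digestion, we will add a labelled pS65-Ub peptide standard, enrich phosphopeptides and acquire targeted spectra. Pink1-null material will be handled identically.

We will count the mark as detected if the native peptide co-elutes with the standard, shows matching fragment ions and reproducibly exceeds the Pink1-null background. Otherwise, we will report it as below the detection limit. The blank immunoblot is expected at this age and will not be treated as evidence of absence.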